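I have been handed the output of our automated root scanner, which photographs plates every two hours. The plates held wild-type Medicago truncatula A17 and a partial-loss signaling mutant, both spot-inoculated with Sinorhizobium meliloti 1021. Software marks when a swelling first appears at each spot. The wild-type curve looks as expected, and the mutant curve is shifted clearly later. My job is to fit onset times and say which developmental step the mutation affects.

Frequent images will give me a precise lag, but every frame shows the same partnership. Since 1021 is a less effective partner for A17, it could be stretching the early phase in a plant whose signaling is already weak. The normal control curve cannot settle that, and neither can more plates.

I need a run with four groups, pairing each genotype with either 1021 or highly compatible S. medicae WSM419 at matched density. I will randomize plate positions and record first swelling, white nodule emergence and pink color separately. The scanner misses young primordia, so I will examine spare roots under the microscope around day 4.

For each transition, I will estimate the genotype difference within each strain and test whether those differences agree. If the onset lag persists with both, I can attribute it to the allele on these plates. If WSM419 removes it, I will call it strain-dependent and look for later defects. The effect is thinly documented, so I cannot predict its size. Until then, my report will say that swelling was delayed with 1021 and leave the stage open.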